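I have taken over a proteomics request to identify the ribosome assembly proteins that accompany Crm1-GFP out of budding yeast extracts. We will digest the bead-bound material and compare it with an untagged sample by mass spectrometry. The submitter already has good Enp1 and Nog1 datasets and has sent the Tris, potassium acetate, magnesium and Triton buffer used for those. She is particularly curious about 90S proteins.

Her earlier successes do not validate this buffer for Crm1. It can lose the exportin's pre-ribosome associations altogether, and the spectrometer cannot identify partners that never stayed on the beads.

I will lyse directly in 15 mM Na2HPO4, 10 mM NaH2PO4 (pH 7.2), 150 mM NaCl, 2 mM EDTA, 50 mM NaF and 0.1 mM sodium vanadate, with protease inhibitors and 0.5% NP-40 Alternative. I need every component, since nobody has established which matters, but I need no extra Ran.

After clearing, I will dilute to 0.2% detergent, bind to anti-GFP beads for two hours at 4°C, and wash four times at 0.2%. I will check bait recovery and remove detergent during sample cleanup.

Pre-40S and pre-60S factors are my positive controls. If Crm1 arrives without them, I cannot interpret missing 90S proteins. This advice rests on little evidence, so I will pilot both complete buffers on one extract. To confirm a 90S hit, I will purify Pwp2 from the 80–90S fractions of a magnesium-containing gradient and blot for Crm1, with light fractions as the control.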